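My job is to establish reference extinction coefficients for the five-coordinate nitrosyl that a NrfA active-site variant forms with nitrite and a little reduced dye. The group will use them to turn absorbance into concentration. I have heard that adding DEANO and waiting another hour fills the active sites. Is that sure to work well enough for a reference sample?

Yes, for the variant in which the effect is established: the nitrosyl EPR signal doubles or triples, and occupancy is about complete. Some other variants give similar spectra, so I'll adopt the treatment and measure occupancy in mine.

That number controls everything downstream. My difference coefficient is Δε = ΔA/(f × c × l), where f is the nitrosyl fraction, c the active-site concentration and l the path length. If I stopped at 30 minutes and assumed f = 1, I could underestimate Δε by half or more and inflate everyone's concentrations.

I'll hold 60 µM enzyme with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate anaerobically at pH 7 for 30 minutes, add 1.8 mM DEANO, and wait 60 more. Then I'll record a short-path spectrum, correct for reagent absorbance, and immediately freeze an aliquot. Its nonsaturated 100 K double integral against 100 and 200 µM Cu-EDTA will give an approximate f, and its shape will help reveal any six-coordinate contribution.

I'll calculate the coefficients from this 90-minute sample, using its measured occupancy.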